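Can waiting for a signal to settle make you miss it? In isolated kidney tubules, trypsin raises the current through sodium channels within minutes. The current then sags, probably as channels are degraded, so a patient experimenter records too little activation.

Plant biologists face something similar when one bud on a stem holds back its neighbour. In certain lines the winning shoot halts, nobody knows why, and the loser draws level. Final lengths hide the contest. Both measurements arrive after the effect has receded.

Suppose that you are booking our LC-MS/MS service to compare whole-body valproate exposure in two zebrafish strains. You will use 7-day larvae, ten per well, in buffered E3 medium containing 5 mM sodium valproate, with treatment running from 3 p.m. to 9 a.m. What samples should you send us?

Your larvae have all night to alter how they handle the dose, and a quantity set by competing gains and losses can turn downward. Read internal drug for the channel current, and your two strains for the two buds. Matching values at 9 a.m. could hide different afternoon exposures, and understate both. The resemblance is in timing only, as metabolism is just a proposed explanation in larvae.

Please plan for low uptake and a possible overnight decline, even in a steady bath. Valproate can reach about 125 µM at one hour, just 2.5% of the bath, then return by morning to its five-minute level of about 40 µM. Not every laboratory finds this, so check both strains. Send pools from 5 and 30 minutes and 1, 3, 8 and 18 hours, repeated on three days. Rinse each for 15 seconds in 1% bovine serum albumin, and include dipped-and-rinsed larvae and some final bath.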